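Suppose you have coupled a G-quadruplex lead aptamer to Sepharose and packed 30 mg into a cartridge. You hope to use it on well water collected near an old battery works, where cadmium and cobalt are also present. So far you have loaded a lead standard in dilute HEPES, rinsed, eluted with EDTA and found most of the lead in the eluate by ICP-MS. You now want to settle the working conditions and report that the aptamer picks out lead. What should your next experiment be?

Change the loading medium first. DNA carries a negative charge at every phosphate, and the support offers further sites. In dilute buffer or dilute sodium chloride, these tend to hold divalent metals whatever the sequence, so almost any DNA might have given you that recovery. Potassium saline can fool you too, because it may reject cadmium while leaving lead on unrelated DNA.

You must suppress this background, so use 5 mM MgCl₂ alone at pH 6.0. Magnesium probably fills the nonspecific sites, although that is unproven. Retest anything you add, since other salts and buffers can undo the benefit.

Pack a second cartridge with poly-T as your control. A scrambled aptamer would still contain neighbouring guanines. With solutions at 4 °C, condition both cartridges with 5 mL of the medium. Load 1 mL of medium containing 30 ng each of lead, cadmium and cobalt, checking the pH after adding the acidic standards. Then wash with a full 5 mL, because a short rinse blurs the difference between the sorbents.

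Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, stopping the flow for seven minutes each time. Lead lets go slowly.

Now measure every metal in the flow-through, wash and eluate. Percentage recovery is 100 × concentration × fraction volume / mass loaded. Expect roughly 80% of the lead in the aptamer eluate, about 10% in the control eluate, and under 15% of each competitor. If the control holds much more, extend the wash or reconsider the medium. Then raise the load until recovery drops, typically at a few hundred nanograms.

Before moving to well water, remember that copper binds both sorbents and comes off with lead. Also, losses from loading and washing without cooling are unmeasured, so compare all fractions at both temperatures before you give up the ice.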